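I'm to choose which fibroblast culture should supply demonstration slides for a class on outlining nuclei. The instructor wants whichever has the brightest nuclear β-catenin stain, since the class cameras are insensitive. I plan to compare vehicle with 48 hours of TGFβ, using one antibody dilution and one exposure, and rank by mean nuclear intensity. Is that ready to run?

Ranking treatments on one compartment gives me pause, because a cell-wide gain in protein can pass for a specific response. TGFβ can increase all of a fibroblast's β-catenin, nuclear and "active" pools included, without Wnt transcription. Labs differ on this, so a signalling claim would need checking with the per-cell nuclear:cytoplasmic ratio, which rises after APC knockdown but can sag after TGFβ.

That error needs someone to infer signalling from brightness, though, and I'm inferring nothing. The instructor wants enough light from the nucleus for a poor camera. General accumulation may well happen, and its light will serve as well as any other.

I'll go ahead unchanged: stain both cultures together, image at the same unsaturated exposure, and hand over the one with the higher nuclear mean.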